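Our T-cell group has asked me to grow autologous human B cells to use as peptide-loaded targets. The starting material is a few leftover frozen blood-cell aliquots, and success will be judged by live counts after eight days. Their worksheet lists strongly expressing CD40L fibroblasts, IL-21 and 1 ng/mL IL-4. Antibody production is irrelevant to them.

I will remove IL-4 and grow the cells in 10 ng/mL IL-21. Although that small dose looks like cheap insurance for thawed cells, it can reduce both viability and yield in this combination, most of all on strong CD40L feeders. If they wanted IgE, I would keep some and move to plenty of weak feeders. For numbers alone, the existing line can stay. Donor variation is poorly understood, so I will keep a few wells on the worksheet recipe and compare absolute live B-cell counts at harvest.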